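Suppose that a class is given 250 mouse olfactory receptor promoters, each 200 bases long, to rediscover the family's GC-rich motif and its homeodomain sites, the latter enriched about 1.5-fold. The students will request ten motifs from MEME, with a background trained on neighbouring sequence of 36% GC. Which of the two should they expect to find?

Notice that one target has the same bias as the standard against which it is judged. Such a target seems commonplace, and when every possible pattern is tried, slight enrichment is too little to distinguish it.

Homeodomain sites are short and AT-rich, like much of the neighbouring DNA. The students should expect the GC-rich motif without them, and might wrongly doubt the homeodomain sites.

The matched background conceals a real motif here, which a genome-wide promoter background, at about 50% GC, can reveal. The correct procedure is to search under both with identical settings and combine the candidates. Composition is dealt with afterwards. Test each motif for enrichment against 10,000 dinucleotide-preserving shuffles, for concentration near the start site relative to the adjacent upstream window, and for conservation relative to other promoter bases. Correct for multiple motifs, and favour those passing all three.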